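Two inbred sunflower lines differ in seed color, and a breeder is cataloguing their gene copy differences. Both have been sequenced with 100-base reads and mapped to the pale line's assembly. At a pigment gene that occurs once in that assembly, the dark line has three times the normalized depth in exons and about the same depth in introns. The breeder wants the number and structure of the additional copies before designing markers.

Start from the fact that depth counts only reads that align. The pale line contributes two gene copies, and the dark line contributes 2 + n. Let f be the aligned depth an extra copy supplies to a region, relative to an ordinary copy. After each sample is divided by its genome-wide mean, the ratio is R = (2 + nf)/2.

In conserved exons, f is near one, so n ≈ 2R − 2. That gives four extra copies here, provided the pale line is well covered.

In these introns, R is near one, so f is near zero. This happens if retrotransposition removed the introns, and also if they remain but are too divergent to align. Depth therefore cannot choose between the structures, and no established divergence cutoff settles it.

Long reads can, because they connect exons to their neighboring sequence. With a genomic aligner, complete duplicates show excess coverage through variant-rich introns. Retrocopy reads need intron-sized gaps, which that aligner may reject. Hence candidates, including clipped and unmapped reads, need a separate splice-aware pass to find direct exon joins. Design markers once one structure explains all the alignments.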